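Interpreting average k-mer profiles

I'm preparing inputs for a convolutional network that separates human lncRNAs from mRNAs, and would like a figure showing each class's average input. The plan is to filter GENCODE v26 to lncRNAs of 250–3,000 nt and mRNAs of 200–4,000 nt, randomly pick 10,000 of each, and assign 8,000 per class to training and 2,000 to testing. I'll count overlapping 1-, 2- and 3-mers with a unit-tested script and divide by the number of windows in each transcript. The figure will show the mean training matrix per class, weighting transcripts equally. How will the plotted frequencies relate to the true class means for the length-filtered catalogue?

I'll follow one transcript through. It is a fixed sequence that passes or fails the length filter, then has the same chance as every other survivor in its class of reaching the training set. Nothing along the way alters it or favours its composition, so the 8,000 are a simple random sample.

Could a long transcript count for too much? Its counts are divided by its own number of windows, length minus k plus one, and it then gets one vote. Short transcripts have more variable profiles, but that adds spread without bias.

I also wonder about its sibling isoforms, which share sequence. They could flatter the classifier by straddling the training and test sets, but they belong to the catalogue being averaged, so they don't bias this figure.

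I therefore expect the plotted frequencies to be unbiased, very close estimates of the filtered catalogue's equally weighted class means. Each standard error is at most the between-transcript standard deviation divided by about 89. With rough standard deviations of 0.05 for single bases and 0.007 for 3-mers, that gives 0.0006 and 0.00008, against typical frequencies of 0.25 and 0.016. The full-catalogue figure should look practically identical.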